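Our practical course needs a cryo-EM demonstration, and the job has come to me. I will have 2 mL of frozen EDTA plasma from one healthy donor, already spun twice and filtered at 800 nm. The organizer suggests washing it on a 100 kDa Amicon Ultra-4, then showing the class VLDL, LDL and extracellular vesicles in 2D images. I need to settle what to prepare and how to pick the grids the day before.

Human plasma washed at 100 kDa gives highly granular images in which VLDL can be made out but LDL is indistinct. Only a little visual evidence stands behind this, yet I won't promise the class LDL or spend the evening remaking grids in search of it. Plasma proteins held by the filter probably hide it.

If spotting VLDL were the whole lesson, the wash would do, though it might miss some particles. I would dilute 1 mL fourfold in DPBS and spin at 3200 × g for 55 minutes in total, topping up between cycles. I wouldn't throw out one of those grids just for its grain and vague LDL.

But we want vesicles too, and size exclusion gives them a clear background alongside VLDL. It is supposed to take out LDL, so there will be no LDL counting exercise.

I'll put 0.5 mL on a 35 nm qEVoriginal Gen 2 column in DPBS, wait for 2.9 mL, collect four 0.4 mL fractions and freeze the demonstration grids from the second.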